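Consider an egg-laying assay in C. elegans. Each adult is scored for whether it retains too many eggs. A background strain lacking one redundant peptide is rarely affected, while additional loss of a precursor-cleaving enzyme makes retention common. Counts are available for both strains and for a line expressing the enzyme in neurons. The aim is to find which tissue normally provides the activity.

Let B be the affected frequency in the background and M the frequency after enzyme loss. If a transgene removes a fraction R of the excess, its frequency is T = M − R(M − B). Rearranging gives R = (M − T)/(M − B).

R reflects how much active peptide is restored, which requires enzyme to meet precursor. The promoter fixes only where enzyme is made. Because convertases travel through the secretory pathway, that meeting could occur inside the producing cell or possibly after release. Both routes can give a high R, so neuronal rescue alone cannot distinguish them.

It follows that the source must be varied. Measure R at comparable expression from substrate-making neurons, other native tissues and a tissue lacking the enzyme, with non-transgenic siblings as controls. Distant rescue has limited support, from dauer formation, while other labs find rescue confined to certain neurons. Check which holds for egg laying.

Finally, R contains no measurement of what happens when one natural source is lost. To establish need, delete the native gene tissue by tissue, then confirm with single-copy rescue.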